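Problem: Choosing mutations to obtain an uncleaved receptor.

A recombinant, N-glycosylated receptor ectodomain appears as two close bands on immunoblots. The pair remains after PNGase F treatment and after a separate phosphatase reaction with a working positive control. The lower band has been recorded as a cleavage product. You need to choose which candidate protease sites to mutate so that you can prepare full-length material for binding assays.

Action: Postpone mutagenesis until you have tried phosphatase on the deglycosylated ectodomain. The lower band could be intact protein carrying less phosphate, in which case you would be targeting the wrong residues. Even active phosphatase can leave a glycoprotein doublet unchanged, perhaps because the phosphate is inaccessible or its effect on migration is obscured. The frequency of this problem has not been established.

Denature one sample, quench the SDS with nonionic detergent, and include protease inhibitors but no phosphatase inhibitors. Under matched conditions, prepare a mock, each single digest, and a sequential digest with PNGase F first and phosphatase plus cofactors second. Load the sequential digest beside PNGase F alone.

If only the sequential digest gives one band, investigate phosphorylation before altering protease sites. Check that total signal is roughly conserved and that phosphatase inhibitors block the change.

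If two bands survive complete digestion, cleavage becomes more plausible, alongside O-glycans, alternative initiation and resistant phosphate. Map the ends of the smaller form by mass spectrometry before selecting mutations.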